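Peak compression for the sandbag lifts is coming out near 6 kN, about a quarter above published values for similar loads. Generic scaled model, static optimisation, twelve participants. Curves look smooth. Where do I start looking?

Start with the sandbag's position relative to L5/S1. Applying its weight at the hands can overstate the lever arm when the bag is hugged or partly supported by the body. For a 20 kg bag, an extra 10 cm adds about 20 Nm, or roughly 400 N of compression. Check against video, and make sure its mass isn't included both in the model and as an external force.

The quickest way to narrow things down is to compare your peak net lumbar moment with the published ones. If that is also a quarter higher, look at load placement, trunk mass, posture and speed. Sandbags often require a deeper stoop than boxes with handles, and static analyses can give substantially lower peaks than dynamic ones.

Check when the peak occurs, too. Near pickup or placement, hand forces calculated from bag mass can inflate even a smooth peak by applying weight the floor still carries. This doesn't hold in every setup, so check against measured hand forces or look for a simultaneous spike in the vertical pelvis residual.

If moments agree, look at the muscles. Extensor moment arms should be around 5 to 6 cm, and using 4 instead of 5 raises muscle force by a quarter. Check scaling and wrapping at peak flexion, along with passive fibre forces. Also confirm that you are reporting the axial component in the vertebral frame, at the same spinal level.

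Then plot all twelve participants, normalised to body weight. A few high values suggest individual scaling problems, while a uniform offset suggests method. If these checks pass, 6 kN is plausible, and differences this large occur between models.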